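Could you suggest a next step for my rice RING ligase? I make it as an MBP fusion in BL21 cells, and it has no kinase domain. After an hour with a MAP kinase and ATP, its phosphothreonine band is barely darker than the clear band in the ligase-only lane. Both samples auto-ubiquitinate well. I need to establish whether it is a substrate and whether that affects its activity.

The telling detail is the band in your ligase-only lane. Bacterial kinases may have phosphorylated and activated the fusion, masking your kinase's contribution. This is sparsely documented, so test it directly. Treat some ligase with lambda phosphatase, repurify it, and rephosphorylate part with your MAP kinase. Run both beside untreated and mock-treated ligase, normalizing phosphothreonine to MBP and assaying equal amounts for activity. If signal and ladder fade and return together, the ligase is a substrate and phosphate probably promotes its activity. A band that resists phosphatase suggests nonspecific binding or inaccessible sites.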